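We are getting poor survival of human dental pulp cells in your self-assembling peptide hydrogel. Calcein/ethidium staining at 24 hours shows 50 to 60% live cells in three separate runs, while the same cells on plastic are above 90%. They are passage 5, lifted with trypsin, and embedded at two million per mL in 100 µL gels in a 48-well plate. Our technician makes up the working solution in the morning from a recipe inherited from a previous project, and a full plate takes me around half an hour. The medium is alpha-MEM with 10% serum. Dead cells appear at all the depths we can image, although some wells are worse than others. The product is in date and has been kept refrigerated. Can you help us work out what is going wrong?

The likeliest causes are the wait in acidic peptide and the inherited recipe. Assuming this is a RADA16-type gel such as PuraMatrix, the solution is around pH 2 to 3 without buffer, so even a few minutes can matter. Half an hour per plate could explain both the losses and the variation between wells. Check whether your worst wells were those that waited longest for medium.

I'd address these in order:

1. Shorten the acid exposure. Mix only enough for three or four wells, dispense, and gently overlay with about 400 µL of medium within a minute or two. Change two thirds of it twice over the next 30 to 60 minutes, keeping the tip clear of the soft gel. Yellowing medium calls for another change.

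2. Check the inherited recipe. Dilution in water alone causes osmotic shock, while PBS or medium in the working solution starts gelation early and makes mixing damaging. Leave out any NaOH, since neutralizing beforehand clumps the peptide and can itself kill cells. Prepare peptide at twice the final concentration in 10% sucrose, allowing for the water in the stock. Mix 1:1 with cells at four million per mL in 10% sucrose, aiming for 0.15 to 0.3% peptide.

3. Reduce stress before embedding. Keep trypsinization brief, quench with serum and hold the cells in medium, washing each portion into sucrose just before use.

One small plate should separate these. Using a single harvest, compare the current and fresh recipes, each with medium added immediately or after 15 and 30 minutes. Also plate cells on plastic after 30 minutes in each diluent without peptide. Stain at one and 24 hours. Death that increases with delay only in peptide points to acid, while death in diluent alone points to the recipe or holding time. If delay matters, try suspending the cells in HBSS instead of sucrose. That gives a milder mixture, around pH 4 to 5, which MSCs tolerate for about an hour, though pulp cells may differ.

If cells look healthy at one hour but die overnight, poor attachment is more likely, so try adding laminin or collagen I. If embedding remains troublesome, seed onto gels already equilibrated with medium, provided your experiment allows surface culture.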